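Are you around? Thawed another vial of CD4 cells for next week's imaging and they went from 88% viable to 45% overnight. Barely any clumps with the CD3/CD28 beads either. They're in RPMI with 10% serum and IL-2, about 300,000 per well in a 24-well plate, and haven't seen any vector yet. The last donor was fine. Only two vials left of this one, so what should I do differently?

My best bet is delayed death from freezing or thawing, made worse by sparse seeding. Counts straight after thawing miss cells already committed to dying, and 300,000 in a 24-well gives little contact with the beads. For the next vial, I'd do this:

1. Thaw quickly at 37°C, add 10 mL of warm medium dropwise, and spin at 300 g for 10 minutes to remove the DMSO.
2. Rest the cells overnight at about 2 million per mL without beads, then recount.
3. Seed 1 million live cells in 1 mL per 24-well, or 100,000 to 200,000 in 200 µL per round-bottom 96-well, which is better when cells are scarce.
4. Add thoroughly resuspended, washed beads at one per live cell, with fresh IL-2 at 30 to 100 U/mL. Expect clumps and larger cells by 48 hours.

The rest is also your test. If viability crashes again before beads go in, this donor's batch probably froze badly, so keep the last vial and switch donors. If they survive but don't cluster, check CD25 at 48 hours and try fresh beads.

Before thawing anything, pool today's survivors into round-bottom wells and give them two days, as they may still take off. Line up a vial from the good donor too, if you have one, to protect next week's imaging.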